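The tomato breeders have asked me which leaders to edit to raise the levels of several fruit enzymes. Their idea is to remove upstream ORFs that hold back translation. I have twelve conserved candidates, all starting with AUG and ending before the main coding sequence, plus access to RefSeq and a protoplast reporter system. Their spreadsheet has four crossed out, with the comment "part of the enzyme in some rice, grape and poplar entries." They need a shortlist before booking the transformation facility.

The word that catches my eye is "some." A real regulatory uORF can be fused to its main ORF in about a quarter of homologous transcripts, across distant plants, because its gene also makes fused splice variants. The crossed-out rows could include our best target, so all twelve go back in.

First I'll search RefSeq transcripts with each uORF by tBLASTx, allowing E-values up to 2000 because the queries are short. Hits must also match the main ORF at an E-value below 0.1, in frame within the transcript's largest ORF.

A uORF match inside that largest ORF, in any frame, counts as fused, and the rest count as separate. Given at least ten transcripts, I'll calculate fused / (fused + separate).

The cutoff will shape the shortlist most. I'll set aside ratios of 0.3 or more, after confirming that known plant regulators pass in today's release. Support near that line comes only from the S-adenosylmethionine decarboxylase family, and error rates are unknown. Anything just underneath is unresolved and deserves bench time.

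Next I'll require the same peptide region to be conserved in at least three orders, with median pairwise Ka/Ks below 0.5 using one sequence per order. That shows constraint, which an enzyme's N-terminus could also have. I'll check survivors against protein databases and annotated splice variants, flagging widespread fusions as ambiguous while keeping them eligible for testing.

In protoplasts, I'll compare each native leader with a version frameshifted through the conserved region, restoring the frame before the stop. I'll normalize activity to a co-transfected control and divide by normalized reporter mRNA. Higher translation from the mutant supports sequence-dependent repression and earns a place on the shortlist. No difference is inconclusive, since protoplasts may lack a necessary fruit metabolite.

I'll also warn the breeders that a sequence could serve both roles, so an edit might alter an enzyme isoform.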